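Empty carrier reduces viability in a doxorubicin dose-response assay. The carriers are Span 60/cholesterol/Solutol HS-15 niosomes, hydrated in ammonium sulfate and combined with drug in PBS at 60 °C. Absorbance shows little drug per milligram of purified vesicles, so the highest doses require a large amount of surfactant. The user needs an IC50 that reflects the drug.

Raise the payload so each dose needs less carrier. Heating suits rigid liposomes but appears to collapse the gradient in these niosomes. Move fresh vesicles into 0.1 M Tris, pH 9.0, and incubate them 9:1 with 1 mg/mL doxorubicin in saline for about 60 minutes at room temperature, protected from light. Expect approximately double what unheated PBS gives, including some uptake that needs no gradient. Because supporting data are few, verify the gain and exclude precipitation by spinning drug alone. Remove free drug, return to physiological buffer, and repeat the assay with matched empty carriers.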